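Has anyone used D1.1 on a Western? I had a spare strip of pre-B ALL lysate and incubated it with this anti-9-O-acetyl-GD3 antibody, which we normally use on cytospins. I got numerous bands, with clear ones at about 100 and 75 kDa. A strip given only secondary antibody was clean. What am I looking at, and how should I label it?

Those bands are expected, so do not discard them because the named antigen is a lipid. Proteins can carry similar terminal sugars, and their 9-O-acetyl sialic acid can survive the gel and transfer. Your upper band probably contains sialylated nucleolin, though that identification is indirect for D1.1.

To check, bind lysate to Cancer antennarius lectin in 50 mM calcium chloride and elute with 200 mM citrate. Blot the starting, unbound and eluted fractions with D1.1 and anti-nucleolin, expecting many bands to remain unbound. Sialidase treatment of the eluate should remove the 100 kDa band and shift nucleolin to roughly 75 kDa, where a D1.1-reactive doublet may persist. Confirm identity by probing immunoprecipitated nucleolin with D1.1.

Next, expose matched strips to active 9-O-acetylesterase, inactive enzyme or buffer. If only active enzyme abolishes binding of an esterase-inactive hemagglutinin-esterase Fc probe, the protein is O-acetylated. Whether D1.1 needs that modification requires its own set of strips.

For now, label the bands "D1.1-reactive proteins", and avoid attributing your cytospin staining solely to ganglioside.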